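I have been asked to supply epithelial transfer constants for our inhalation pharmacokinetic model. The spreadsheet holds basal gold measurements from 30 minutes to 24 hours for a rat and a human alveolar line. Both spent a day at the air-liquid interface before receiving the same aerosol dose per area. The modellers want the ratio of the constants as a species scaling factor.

A direct fit would charge the cells for time particles spent in the overlying fluid. That film may be severalfold deeper in one line, meaning lower concentration and farther to travel.

I need a repeat with spare inserts, collecting their undiluted fluid at dosing time. Ten times microlitres divided by square centimetres gives micrometres, to which I add the aerosol's liquid. Films under roughly 10 µm need confocal imaging. After dosing, I will keep surface washes, cells and basal medium apart.

No validated correction exists, so I will check whether the ratio survives matching the depths before releasing it.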